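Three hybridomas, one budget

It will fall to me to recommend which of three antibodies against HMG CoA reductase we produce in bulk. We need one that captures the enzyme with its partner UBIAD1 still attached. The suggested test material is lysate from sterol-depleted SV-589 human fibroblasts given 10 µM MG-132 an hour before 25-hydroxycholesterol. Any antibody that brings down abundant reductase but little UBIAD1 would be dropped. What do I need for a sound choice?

My recommendation depends on starting with lysate that yields the complex well. MG-132 works against that: in sterol-treated SV-589 cells it preserves reductase while reducing the UBIAD1 that comes down with it. That is the very pattern I would blame on a disruptive antibody. Probing for the partner Insig-1 wouldn't warn me, since its recovery goes up. I can't say whether the drug could erase the UBIAD1 band entirely, but weakening it is reason enough to leave it out.

I'll deplete cells for 16 hours with 10% lipoprotein-poor serum, 10 µM compactin and 50 µM mevalonate, then give 1 µg/ml 25-hydroxycholesterol for 45 minutes at 37°C. Geranylgeraniol stays out too, because that lipid inhibits binding. Lysis takes 30 minutes at 4°C in PBS, 1% digitonin, 5 mM EDTA, 5 mM EGTA and protease inhibitors, followed by a cold 10-minute spin at 20,000×g.

I'll accept having less reductase, divide one pooled supernatant among the antibodies and control IgG, and recommend whichever repeatedly recovers the most UBIAD1 above background.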